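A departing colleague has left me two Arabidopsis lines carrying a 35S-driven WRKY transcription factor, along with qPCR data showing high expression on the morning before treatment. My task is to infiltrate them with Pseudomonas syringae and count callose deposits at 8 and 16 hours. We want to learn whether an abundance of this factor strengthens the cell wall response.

I need expression values from the infiltrated leaves at 8 and 16 hours. The pretreatment figure could be too high or too low, since 35S activity may weaken, hold or strengthen after infiltration. Reports conflict without a known cause, and the onset is uncertain, so I will check both times myself.

I will halve each leaf, staining one half for callose and freezing the other. Wild type and both lines will each have an untreated baseline, with mock and infected samples at both harvests. I will measure native plus transgenic RNA and protein, using references validated under infection.

The deciding number is the infected line's level over the infected wild type's level. Many WRKY genes respond to bacteria, so wild type might close the transcript gap even with my transgene running normally. I will also divide each infected line by its mock counterpart to see how much expression is retained.

If callose is unchanged where protein levels have converged, I cannot conclude that extra factor does nothing.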